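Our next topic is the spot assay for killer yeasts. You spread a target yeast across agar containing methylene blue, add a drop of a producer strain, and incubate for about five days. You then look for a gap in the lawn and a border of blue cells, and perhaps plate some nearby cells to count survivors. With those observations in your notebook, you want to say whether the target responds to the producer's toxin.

Before you call any target negative, incubate it longer, inspect its cell shape, and compare it with lawn beside a toxin-free producer. Some responses appear late, as a white ridge enriched in elongated cells, with survival intact. Clearing, dye and counts all detect harm, so they share one blind spot.

Begin with the control, ideally the producer's own cured derivative. For a satellite-encoded toxin, use growth on rich medium containing about 5 µM cycloheximide, then demonstrate that the satellite double-stranded RNA has disappeared and a sensitive lawn survives. Chromosomal toxin genes cannot be cured, so those producers need another matched toxin-free strain.

Spot the two side by side. Make the conventional reading around day five and put the plates back. Give white or raised rings their own column, because they are easily mistaken for thick lawn. How long should you wait? That is unsettled, so calibrate with a pairing known to make halos. Failing that, an untested starting point is every second day for fourteen days.

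Next comes the essential measurement. Make three suspensions in buffered saline, from lawn bordering the producer, lawn bordering the control, and distant lawn. Sample the ring if one exists. With a counting chamber and an unchanging shape criterion, find the number of elongated cells per normal cell.

Measure survival too, since elongation and death can coexist. Plate 100 µL at 1,000 cells/mL, wait three days, and express the halo's colony count as a fraction of the distant lawn's. Use roughly ten independent replicates, and Welch's t-test for unequal variances.

Report inhibition, death and morphology individually, reserving "no response detected" for late plates lacking all three, with working controls. Nitrogen starvation, carbon source and temperature can each cause elongation, so a toxin halo must be absent around the control. Finally, these halos are known from very few pairings, and their mechanism and prevalence remain open questions.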